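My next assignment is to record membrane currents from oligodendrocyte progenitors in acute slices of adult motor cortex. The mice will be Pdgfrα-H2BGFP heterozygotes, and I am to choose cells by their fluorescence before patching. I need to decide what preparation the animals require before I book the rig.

The usual approach is to trust green cells as progenitors, which fails when efficient Pdgfrα-CreER is paired with Tau-mGFP and labeling becomes too widespread to single them out. That is why new driver and reporter pairs need piloting.

My mice, though, express nuclear GFP directly from the Pdgfrα locus. No Cre recombination is involved, so I have no pairing to test and no tamoxifen to give. I will book the rig, aim for green nuclei, and confirm cell identity from membrane properties as I normally would.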